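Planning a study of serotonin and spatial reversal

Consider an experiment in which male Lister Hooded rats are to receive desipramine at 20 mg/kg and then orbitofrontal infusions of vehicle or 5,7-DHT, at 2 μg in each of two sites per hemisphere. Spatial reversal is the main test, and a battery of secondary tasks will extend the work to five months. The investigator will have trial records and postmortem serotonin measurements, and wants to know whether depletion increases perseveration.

The lesion must be verified at the time of the main test. This protocol lowers orbitofrontal serotonin by approximately four fifths at three weeks, but after more than three months the content can be indistinguishable from sham, even in rats whose reversal learning was impaired. Relying on the final assay risks rejecting informative animals while leaving depletion during reversal unknown. Fiber regrowth is a probable but unproven explanation, and weaker initial lesions may also produce normal late values.

1. Before operating, add at least five lesioned rats and five shams per target region to the surgery batch, or more if the assay is variable. Match their infusions, anesthesia, analgesia, feeding and training to the rest.

2. Schedule reversal about three weeks after surgery if possible. This is precautionary, as it is not established that later testing weakens the behavioral effect.

3. Select the additional animals by lot and collect their tissue as reversal starts. If depletion must persist through a lengthy test, provide another set for its last day. Assay everyone else after the battery.

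4. At each time, compute 100 × (1 − mean lesioned content / mean sham content) for orbitofrontal tissue. Neighboring cortex is an unsuitable control because medial prefrontal serotonin can increase after these lesions.

5. Compare the percentages between times with confidence intervals. Merely losing statistical significance against shams does not demonstrate recovery.

This design is workable, although it has not been shown to outperform alternatives, and it validates the procedure without confirming each tested rat's lesion.

The results determine the next action. When early depletion is weak, correct the procedure before interpreting behavior. When depletion stays strong, use terminal assays for future work of the same protocol and duration. When it starts strong and becomes clearly smaller, continue using the early cohort and keep rats with normal terminal values in the analysis.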